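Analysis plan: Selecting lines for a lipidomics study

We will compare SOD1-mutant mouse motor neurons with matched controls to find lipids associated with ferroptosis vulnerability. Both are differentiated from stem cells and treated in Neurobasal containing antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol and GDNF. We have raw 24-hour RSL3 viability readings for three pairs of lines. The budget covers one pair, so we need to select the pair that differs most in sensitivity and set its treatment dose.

Selection will wait for curves obtained without β-mercaptoethanol (BME). Although RSL3 inhibits GPX4 downstream of cysteine supply, this thiol can still suppress killing. Ranking the existing readings could therefore conceal genotype differences and commit the budget to the wrong pair.

Each differentiation will be divided between BME-containing and BME-free medium, with density and other supplements matched. The BME-free wells will be washed and given BME-free drug dilutions, and vehicle wells will establish that withdrawal is tolerated. Both arms will receive twofold RSL3 dilutions from 2 µM to below 1 nM for 24 hours.

Viability will be 100 × (treated − blank) / (vehicle − blank), using each medium's own controls. Because protection is not consistent across laboratories, we will estimate it per line as EC50 with BME divided by EC50 without, reporting a lower bound if viability with BME stays above half.

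Only BME-free curves will determine the pair and dose. After confirming BODIPY-C11 oxidation and rescue by 1 µM ferrostatin-1, we will treat the lipidomics samples without BME too.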